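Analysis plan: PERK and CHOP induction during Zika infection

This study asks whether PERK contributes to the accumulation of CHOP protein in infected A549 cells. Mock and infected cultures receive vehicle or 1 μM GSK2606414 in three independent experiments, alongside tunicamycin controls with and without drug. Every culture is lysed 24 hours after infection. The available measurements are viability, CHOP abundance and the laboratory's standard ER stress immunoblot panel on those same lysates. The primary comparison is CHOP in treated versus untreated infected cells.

Most analysts would first confirm the inhibitor's action on that one set of lysates and then compare CHOP between drug and vehicle. That is the right approach for this design.

A single check becomes misleading when it is used to support phenotypes measured at 48 or 72 hours. By then, GSK2606414 can partly reduce IRE1α phosphorylation in Zika-infected A549 cells, and both sensors need following at each harvest. Here every culture ends at 24 hours, before that effect is expected, and validation and outcome come from the same lysates. No later harvests or selectivity titration are planned.

1. We will check viability in treated and untreated cultures, so that cell loss is not mistaken for reduced induction.

2. We will review the standard panel once, as usual. Tunicamycin should produce a stress response, and the drug should remove the slower-migrating PERK band. Persistent phospho-eIF2α will not count as failed inhibition, because other kinases can maintain it.

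3. We will divide background-corrected CHOP signal by the loading control, using unsaturated exposures. Infected vehicle cultures must show induction over mock for the comparison to be informative. CHOP should be near its peak at this time.

4. Within each experiment, we will calculate percent reduction as 100 × (1 − normalized CHOP with drug / normalized CHOP with vehicle).

5. We will apply a paired test to the log-transformed normalized values, treating each independent experiment as one replicate. The report will show all three pairs and the geometric mean fold change with its confidence interval.

6. If PERK is blocked and CHOP falls without loss of viability, we will conclude that the data support a PERK contribution to CHOP induction at 24 hours. If CHOP is unchanged, we will report no detectable effect of PERK inhibition alone at that time.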